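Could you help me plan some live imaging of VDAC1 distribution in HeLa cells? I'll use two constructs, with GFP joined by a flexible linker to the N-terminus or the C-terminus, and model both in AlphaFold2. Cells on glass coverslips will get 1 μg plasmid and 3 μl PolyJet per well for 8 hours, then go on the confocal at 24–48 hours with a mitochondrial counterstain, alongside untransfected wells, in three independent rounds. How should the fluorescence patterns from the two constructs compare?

The comparison depends on whether either fusion can follow VDAC1's route into the membrane. VDAC1 is a roughly 31 kDa, 19-stranded barrel with no cleavable presequence. It is made in the cytosol, passes unfolded through TOM, and is inserted from the intermembrane-space side by SAM, which recognises a signal in its last strand. GFP adds about 27 kDa and, once folded, is roughly 3 by 4 nm, against a TOM pore of about 2 to 2.5 nm. Translating the fusion takes roughly two minutes, and GFP folds in seconds to minutes, so much of it can fold before import. A C-terminal tag also sits beside the sorting signal, while an N-terminal tag folds first and is attached to the helix that normally lies inside the pore. Neither end is safe, and a flexible linker doesn't remove the obstacle. AlphaFold2 may show two tidy domains for both, but it doesn't model import.

Expression level compounds this. HeLa cells contain very roughly millions of VDAC1 molecules, replaced over about a day or more, and a strong transient promoter can supply several times that. If the fusion imports slowly, chaperones become limiting and the waiting barrels aggregate or are degraded. GFP can fluoresce even when its partner is misfolded, so this pool could easily outshine a correctly inserted minority. Untransfected wells won't control for that.

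I would expect both constructs to be substantially mislocalised, giving diffuse cytoplasmic fluorescence and bright puncta with poor overlap with the counterstain. Their proportions may differ, which needs testing, but agreement between them would not establish native distribution. Run a small pilot with five- to tenfold less plasmid and earlier imaging, and compare it with endogenous VDAC1 immunofluorescence. For the live experiment, I would prepare a version with a small tag, such as tetracysteine labelled with FlAsH, and validate its targeting the same way.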